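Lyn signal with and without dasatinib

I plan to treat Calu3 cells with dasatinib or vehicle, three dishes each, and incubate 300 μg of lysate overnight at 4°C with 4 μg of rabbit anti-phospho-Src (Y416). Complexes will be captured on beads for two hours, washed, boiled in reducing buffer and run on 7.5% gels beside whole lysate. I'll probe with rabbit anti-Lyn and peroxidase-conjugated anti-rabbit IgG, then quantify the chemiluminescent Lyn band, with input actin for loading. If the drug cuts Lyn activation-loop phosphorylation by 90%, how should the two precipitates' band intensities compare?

Lyn runs at 53 and 56 kDa, almost on top of reduced IgG heavy chain at about 50 to 55 kDa. Because the precipitating antibody is rabbit, your anti-rabbit secondary will detect it directly. The 4 μg of antibody contributes roughly 2.7 μg of heavy chain, against probably nanograms or less of Lyn, and a 7.5% gel will not reliably separate Lyn from such a broad, intense band.

The two precipitates will therefore probably look similar, even if phosphorylation has fallen by 90%. The Y416 antibody does recognise Lyn's equivalent site, Y397, so the treated sample should contain about a tenth as much Lyn, but that difference will be buried under equal amounts of heavy chain. Normalising to input actin cannot correct this.

Use a light-chain-specific or native-IgG-specific secondary, or probe with mouse anti-Lyn and a cross-adsorbed anti-mouse secondary. Include an antibody-only precipitation without lysate to confirm that the region is clear, and check total Lyn in the inputs. You should then see roughly the tenfold drop.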